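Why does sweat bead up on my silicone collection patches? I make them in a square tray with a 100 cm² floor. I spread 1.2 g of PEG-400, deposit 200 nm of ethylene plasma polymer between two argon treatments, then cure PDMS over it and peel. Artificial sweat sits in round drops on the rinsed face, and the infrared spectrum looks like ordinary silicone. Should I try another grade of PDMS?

Keep your PDMS and cut the PEG to 0.22–0.34 g. Depth in micrometres equals 10,000 × mass/(1.123 × area), using grams and cm², so you currently have about 107 μm. You want 20–30 μm.

Although plasma only acts on the surface, the skin it makes has to bear the silicone. Its folds dip some 20–50 μm and probably stand on the tray when the liquid is shallow. At your depth, it likely tears and sinks.

Such a small amount is hard to spread, so start with excess. Treat the empty tray with Ar/O2 plasma, record its weight and add about 10 g of PEG. Prop it upside down at about 35° under vacuum for an hour, then reweigh. Change the time until you hit the target, remembering that PEG on the sides adds weight too. Run your coating and cast only if it looks closed and matte.

The support explanation is unproven and your tray may drain differently, so try a few retained weights and check wetting across each patch.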